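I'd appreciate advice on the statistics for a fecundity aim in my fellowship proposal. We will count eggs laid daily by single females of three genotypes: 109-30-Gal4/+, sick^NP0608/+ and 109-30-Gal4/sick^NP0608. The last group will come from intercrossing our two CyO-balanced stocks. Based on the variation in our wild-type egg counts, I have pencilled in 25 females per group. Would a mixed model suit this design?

A mixed model suits repeated egg counts, but your third group is unlikely to exist. Because 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal sick^NP0608, adults carrying both should make up about zero of the offspring, instead of one third.

Revise the aim in this order.

1. Describe the driver as a *sick* mutant chromosome, including in the 109-30-Gal4/+ group.
2. Check a few vials of the intercross, since no progeny counts accompanied the reported lethality. Zero straight-winged flies among n adults limits their frequency to roughly 3/n at 95% confidence. Rare escapers would be a biased sample for fecundity.
3. Replace the third group with driver-controlled *sick* RNAi, confined to adults by temperature-sensitive Gal80.
4. Compare it with a control RNAi under the same driver, Gal80 and temperatures, so both groups share the insertion.
5. Pilot those crosses to measure the usable fraction f and adults per vial A. Obtaining 25 females takes 50/(Af) vials on average.

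Then fit a count model with genotype and day as fixed effects and female as a random effect.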